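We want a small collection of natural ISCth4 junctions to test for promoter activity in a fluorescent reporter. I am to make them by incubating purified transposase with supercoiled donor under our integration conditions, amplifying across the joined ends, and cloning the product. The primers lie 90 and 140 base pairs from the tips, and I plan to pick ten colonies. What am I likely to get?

Because the reaction is only a means of making material, it is tempting to reuse whatever conditions are on the shelf. But these were tuned for a different activity of the same protein, and optimizing one activity can work against another that needs its substrate arranged differently.

I need end joining, and I would be supplying the topology that suits integration. The likely outcome is no junction band. If I cloned faint background products anyway, I could spend weeks measuring reporters that contain no junction at all.

With ISCth4, supercoiled DNA is the better target, but linear DNA is the donor that gives detectable Figure-eight junctions. That is an empirical finding whose mechanism is still open, and it is enough to change my preparation.

I will cut the plasmid once in the backbone before adding submicromolar enzyme. The flanks must stay intact, since they supply the spacers in my junctions. A matched tube of supercoiled donor will be there only for comparison. From the linear reaction I expect a band of 236–238 base pairs, including a spacer of 6–8. As only about a third of clones may be real junctions, I will sequence a few dozen from that reaction.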